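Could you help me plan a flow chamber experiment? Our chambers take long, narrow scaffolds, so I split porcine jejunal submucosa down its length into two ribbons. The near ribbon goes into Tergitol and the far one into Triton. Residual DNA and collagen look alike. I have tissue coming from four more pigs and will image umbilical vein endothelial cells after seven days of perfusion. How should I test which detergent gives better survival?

Change the allocation first. Your ribbons may separate the tissue's smooth and wrinkled regions, which DNA and collagen assays will not distinguish. Smooth tissue can support viability tens of points higher, enough to flip a detergent ranking. Identify both regions visually, cut two ribbons within each, and randomize one to each detergent. Calculate day-7 Tergitol minus Triton within each region, with confidence intervals across pigs. Your existing ribbons cannot rank the detergents. The regional effect under flow is uncertain, so also compare smooth with wrinkled ribbons given the same detergent.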